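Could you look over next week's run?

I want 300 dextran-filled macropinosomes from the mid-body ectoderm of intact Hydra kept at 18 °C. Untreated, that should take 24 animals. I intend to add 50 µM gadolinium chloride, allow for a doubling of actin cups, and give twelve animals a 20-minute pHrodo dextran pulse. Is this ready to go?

Your calculation lets one stage speak for a later one. A treatment can improve an intermediate readout while the final requirement goes unmet. A trace of additive, for instance, can stop protein clumps from growing after thawing while leaving almost all the protein insoluble. Your extra cups offer similarly incomplete reassurance, and you should expect nearer 150 vesicles than 300.

Gadolinium at this dose markedly boosts cups in intact animals, yet that pulse reveals no detectable increase in filled macropinosomes. Why remains open, and the thin evidence cannot exclude a small effect. Restore all 24 animals. Pulse untreated controls alongside your first batch, wash, and count vesicles over matching areas. Cut numbers in future only if that cargo count shows a reproducible gain.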